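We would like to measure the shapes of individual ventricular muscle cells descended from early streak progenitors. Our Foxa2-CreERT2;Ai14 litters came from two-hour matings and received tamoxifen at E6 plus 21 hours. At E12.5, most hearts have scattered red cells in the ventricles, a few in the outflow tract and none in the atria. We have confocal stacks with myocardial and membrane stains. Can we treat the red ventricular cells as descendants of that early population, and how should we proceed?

Yes, you can. An early dose becomes misleading when a later cohort switches on the same driver, especially more strongly, while drug remains. That happens with T. Your driver is Foxa2, which the later atrial progenitors lack, so lingering tamoxifen has no Cre to activate in them. Your unlabelled atria, scored after the chambers formed, agree with this. You can analyse the material you have without a series of dosing times.

1. Outline the ventricles using anatomy and the myocardial stain, with the red channel hidden. Leave out the outflow tract, where some label is expected with this line.
2. Set one threshold for red signal against Cre-negative tissue. Check your usual uninduced controls for background recombination.
3. Record red myocardial area divided by total myocardial area in each ventricle. Coverage of around a tenth is ordinary, as is an occasional blank heart. Report the blank hearts even though they supply no cells.
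4. Sample fields at regular intervals from a random starting point, keeping left and right ventricles and compact and trabecular layers separate.
5. Accept red cells that carry the myocardial marker and lie wholly within the stack. Use the membrane stain to split touching cells, since a red patch may contain several.
6. Segment each cell in three dimensions, and measure its volume, its ratio of longest to shortest axis, and its angle to the local wall.
7. Summarise each region per heart, and use hearts as the replicates, allowing for litter in the analysis.

Describe the cells as ventricular descendants of progenitors that expressed Foxa2 during induction. Their unlabelled neighbours may have the same origin, because recombination is incomplete, so the red fraction does not measure the lineage's full contribution. For your purpose, the scattered label is helpful because it makes single cells easier to outline.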